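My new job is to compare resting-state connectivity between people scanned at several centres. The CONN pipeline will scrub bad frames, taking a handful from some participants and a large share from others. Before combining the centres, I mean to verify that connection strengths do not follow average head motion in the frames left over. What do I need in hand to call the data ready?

An average over surviving frames holds no direct record of the biggest movements or of how much was removed. Connectivity can therefore pass my planned check and still vary with frame loss, perhaps because heavily scrubbed people have ordinary averages but noisier or biased estimates.

So I need three numbers per person: mean motion, frames scrubbed and proportion retained. Using the denoised data, I will correlate each number with every connection across participants, centre by centre. I will compare each distribution of correlations with a null made by shuffling participants, taking overlap above 95% as my rule-of-thumb pass. A pass before denoising would not count, as it can turn into a failure afterwards.

Next I will exclude corrupted images, failed normalisations and retained proportions under Q1 − 3 × IQR, with quartiles taken from everyone. That should clear most failing centres, and I will recompute all three scores to see. The combined data can fail on proportion retained regardless, so I will check them separately and freeze the sample before comparing anyone.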